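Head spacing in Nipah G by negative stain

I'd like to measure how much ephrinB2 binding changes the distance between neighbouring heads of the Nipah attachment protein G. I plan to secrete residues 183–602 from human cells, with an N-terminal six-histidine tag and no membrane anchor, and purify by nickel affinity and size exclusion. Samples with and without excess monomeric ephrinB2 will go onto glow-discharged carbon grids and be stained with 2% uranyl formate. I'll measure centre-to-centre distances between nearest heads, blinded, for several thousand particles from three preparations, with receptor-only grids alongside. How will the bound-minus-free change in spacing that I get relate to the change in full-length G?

A spacing between heads has structural meaning only when those heads belong to the same molecule. Full-length Nipah G is a tetramer held together by its stalk and neck, including disulfide bonds formed by cysteines 146, 158 and 162. Residues 183–602 comprise the receptor-binding head and omit all of these. This construct is expected to be predominantly monomeric, with or without monomeric ephrinB2.

Weak contacts between heads might produce some pairs, but these should be scarce at the tens of nanomolar concentrations typical of negative stain. Any that formed would also lack the stalk constraints that position the heads in the tetramer. Nearest neighbours will therefore mostly be separate molecules that happened to land close together, at distances set by surface coverage.

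An apparent change could still emerge. EphrinB2 enlarges the particle, shifts its apparent centre and may alter adsorption to carbon. For random deposition, spacing varies inversely with the square root of particle density, so a 20% fall in coverage increases it by about 12%. Receptor-only grids would not correct this.

The measured difference will thus have no interpretable relation to the change in full-length G, and a zero would not show that its heads stay still. A suitable construct is the ectodomain with its stalk, approximately residues 71–602, confirmed as tetrameric by size exclusion with light scattering and checked for disulfide linkage on non-reducing gels. Distances should then be measured within individual tetramers, ideally with cryo-EM confirmation because staining can flatten flexible assemblies.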